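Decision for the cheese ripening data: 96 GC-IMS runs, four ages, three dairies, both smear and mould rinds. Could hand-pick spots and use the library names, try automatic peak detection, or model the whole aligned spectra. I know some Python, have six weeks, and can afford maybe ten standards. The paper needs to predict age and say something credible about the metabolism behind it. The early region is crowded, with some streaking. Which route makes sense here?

I'd use automatic peak detection, check it by hand, and model the resulting peak table. That gives you features you can identify and discuss, and it's achievable in six weeks.

1. In week one, normalise drift times to the reactant ion peak, align retention times and correct baselines. The Python package gc-ims-tools is a good starting point. Check a PCA for dairy, rind and run order effects.

2. In week two, build the table and inspect peak boundaries on overlaid spectra. Integrate the crowded early region manually, leaving out inseparable streaks. Group monomers and dimers by compound.

3. In weeks three and four, fit PLS regression for age, holding out one dairy at a time. Keep scaling, feature selection and tuning inside the training folds, with replicates of each cheese together. Report error in days for each dairy and rind type. If rind and dairy coincide, you can't separate their effects.

4. In week five, confirm the most consistent predictors by retention time, drift time and spiking into cheese. Order standards from a shortlist in week two, including a ketone series for retention indices if you lack one. Label library matches as tentative.

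5. Keep week six for writing.

Likely standards include 2-heptanone and 2-nonanone for mould fatty acid metabolism, 3-methylbutanal and 3-methylbutanol for leucine breakdown, dimethyl disulfide for methionine breakdown, acetoin for citrate metabolism, and ethyl butanoate for esterification. Plot trends by rind, and describe them as consistent with those pathways. Check whether the streaking grows with age, because ammonia from ripe rinds can suppress other signals and mimic a decline.

If acetic acid makes your shortlist and the column is 5%-phenyl, include ethyl acetate and diacetyl among your ten standards. Together they can mimic the acid on some setups, though others resolve them, so run each separately on yours. The acid can also go undetected, so check that a realistic spike at matched pH increases its peaks before interpreting them.

Run whole spectrum PLS once as a benchmark, using the same folds. If it predicts clearly better, use it for prediction and check its coefficients for peaks you missed. Hand-picking is the fallback if detection still fails after week two, provided you pick blind to age.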